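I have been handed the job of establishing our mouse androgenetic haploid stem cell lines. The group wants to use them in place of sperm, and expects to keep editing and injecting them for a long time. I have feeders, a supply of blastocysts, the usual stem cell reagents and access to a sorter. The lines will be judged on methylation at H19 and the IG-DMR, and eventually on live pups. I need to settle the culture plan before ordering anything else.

I will use serum only for the outgrowth and the first one or two passages, then change to serum-free N2B27, keeping a2i/LIF present the whole time. That means preparing two media, each with 1.5 µM of the Src inhibitor CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF, and each used on feeders. The first is supplemented DMEM with 15% fetal bovine serum. The second is equal parts DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX.

Could I manage with one bottle? If I chose the serum-free one, I would get outgrowths that I could not passage. If I chose the serum one, my first assays would look fine while the paternal imprints slowly wore away, taking the birth rate with them. Dropping the inhibitors would give me fewer lines.

I cannot count on repairing lost imprints, so the switch goes on my calendar now. Only a few lines support this schedule, so I will bisulfite-sequence both regions at early and late passages. I will also retest every edited clone, since siblings can differ.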